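A control that acts in the same direction as a treatment conceals the treatment's effect. Consider an antiviral coating tested against uncoated steel. During long wet contact, steel itself can sharply cut recoverable virus, so a good coating scores nearly zero, however tight the replicates. Only an inert surface, such as plastic, exposes the problem.

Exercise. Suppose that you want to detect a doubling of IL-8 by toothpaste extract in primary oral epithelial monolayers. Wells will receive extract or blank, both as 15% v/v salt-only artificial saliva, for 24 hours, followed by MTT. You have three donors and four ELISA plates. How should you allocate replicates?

Solution. The sole reference is an exposure too, and replication cannot remove its contribution. Blank saliva stands where the steel stood, and plain medium is the missing plastic. If contributions add, an extract that doubles resting IL-8 gives only 11 against 10 over a tenfold background, and would be dismissed.

Such backgrounds are plausible. Limited evidence shows that 5–20% protein-free saliva can raise monolayer IL-8 up to about 15-fold, by an unknown route, while sparing viability.

Spend the first plate on medium and 1–20% blanks, read neat, 1:5 and 1:25. Select the highest percentage within a predefined tolerance. If there is none, extract in medium or pilot 3D tissue, which lacks a consistent IL-8 response to saliva. Then calculate replicates from the variability under the chosen conditions.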